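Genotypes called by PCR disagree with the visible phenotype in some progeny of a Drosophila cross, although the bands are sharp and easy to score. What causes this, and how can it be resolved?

Usually the PCR isn't reporting the causal mutation in full. One allele may fail to amplify because of an insertion or primer-site variant, making heterozygotes look homozygous. A linked marker can also recombine away from the mutation, and balancers may carry their own alleles, as TM3 and TM6B do for ebony.

First rescore the discordant flies at a few days old, then re-extract them with clean tools, running both parents, a known heterozygote and a blank. If the calls change, suspect swaps or carryover.

If the known heterozygote gives one band, move the primers or add an insertion-specific one. If the mismatches persist with good controls, sequence across the lesion and test cross to the mutant stock. A confirmed genotype with the wrong phenotype points to incomplete penetrance or a second locus.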